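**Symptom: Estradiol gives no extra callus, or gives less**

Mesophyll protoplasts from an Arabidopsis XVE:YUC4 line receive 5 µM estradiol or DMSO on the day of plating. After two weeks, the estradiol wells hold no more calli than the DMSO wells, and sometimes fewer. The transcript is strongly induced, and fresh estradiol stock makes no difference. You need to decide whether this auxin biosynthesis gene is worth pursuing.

**Likely cause.** Counts like these can arise when the construct makes enough enzyme without estradiol to boost callus, while full induction pushes auxin past its useful range. Dividing by the DMSO count then removes the very benefit you are seeking. Testing only the genotype-by-dose interaction removes it as well. Induction at plating may also be too early.

**Remedy.** The essential change is to give every condition a wild-type partner, including the conditions with no inducer.

1. Inspect cultures daily for the onset of division. Use day 0 and a day just ahead of that onset, usually day 4.
2. Digest wild-type and transgenic leaves in the same session. Plate equal densities in your standard hormone-containing medium.
3. Set up nine wells per genotype: one untreated, and 0, 0.1, 1, and 5 µM estradiol in 0.1% DMSO for each induction day. Sacrifice 5 µM first if material is limited.
4. Score calli per protoplast plated on day 14, averaging any subsamples from a well.
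5. Perform three independent isolations and analyze them as blocks.
6. Contrast the genotypes in all nine conditions, using a multiple-testing correction such as Holm's. Then look within the line for its best dose and day.

**Confirmation.** Quantify YUC4 by RT-qPCR in wild type and in the line with and without induction, then graph callus efficiency against expression. An uninduced line that outperforms both wild type and all induced wells may already make the optimal amount. Repeat with an independent transformant to check for insertion or preparation effects. Also test whether low IAA improves wild type and whether the YUC inhibitor yucasin lowers callus formation.

**Caution.** Mild induction on day 4 is a starting guess drawn from one gene in one culture system, and leakage differs among lines. If your uninduced line has wild-type expression and callus yield, your DMSO control was valid, and dose and timing are what remain to explore.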